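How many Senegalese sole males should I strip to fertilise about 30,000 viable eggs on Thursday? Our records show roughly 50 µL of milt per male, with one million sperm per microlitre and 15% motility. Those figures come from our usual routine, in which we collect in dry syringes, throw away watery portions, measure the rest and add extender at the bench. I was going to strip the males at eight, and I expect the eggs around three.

Change the collection before fixing the number, because your 15% probably includes handling damage. Nearly all sole milt carries urine, which appears to set sperm swimming while you sort and measure. Adding extender later cannot recover that loss.

Fill each 1 mL syringe to the tip with 200 µL of modified Leibovitz extender. Draw the milt directly into it, watery portions too, and mix gently. Subtract 200 µL to find the yield, top up to four parts extender per part milt, and chill. Strip close to three o'clock, since even protected sperm deteriorates within six hours.

Just before use, calculate motile sperm as diluted volume × concentration in the diluted sample × motile fraction. Allow roughly 1,600 per viable egg, or 48 million for your batch. That allowance rests on thin evidence with fresh gametes, so leave a margin and check your fertilisation rate.

Your old figures give 7.5 million per male, implying seven males. Better motility may reduce that, but have spares ready and let Thursday's counts decide.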